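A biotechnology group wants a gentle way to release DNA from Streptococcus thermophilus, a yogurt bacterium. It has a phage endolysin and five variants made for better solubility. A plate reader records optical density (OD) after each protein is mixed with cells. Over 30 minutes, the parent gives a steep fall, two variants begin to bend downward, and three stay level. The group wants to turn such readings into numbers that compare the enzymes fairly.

1. Turbidity mainly reports intact cells, so an enzyme can be cutting walls while OD barely moves. If damage must accumulate before a cell bursts, slower cutting lengthens this quiet period. That mechanism is unproven, but it would explain why impaired variants can wait over an hour and then lyse rapidly.

2. Cells do not all burst together. A few go early, most go around a typical time, and a few go late. A convenient description of the resulting shape is OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. The curve runs from plateau A1 down to plateau A2, passes halfway at t0, and has a spread set by τ.

3. Write u = exp((t − t0)/τ). Differentiation gives a rate of decline of (A1 − A2)u/[τ(1 + u)²].

4. Long before t0, u is tiny, so the slope is nearly zero however steep the later fall will be. The three level traces therefore do not establish inactivity.

5. The factor u/(1 + u)² peaks at 1/4 when u = 1, which occurs at t0. The maximal rate is thus (A1 − A2)/(4τ).

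6. By t0, OD has dropped by (A1 − A2)/2. Dividing that drop by the maximal rate gives 2τ, so the steepest tangent meets the upper plateau at t0 − 2τ. This is the lag.

7. Moving t0 changes the lag without changing the maximal rate, so both must be reported beside the parent's values. If there is no opening plateau, measure the steepest slope directly and state that the lag is unresolved.

8. A reliable fit requires the lower plateau. Record for at least three hours, therefore, and extend unfinished runs. Evidence for that duration is slim, so check it against the slowest variant.

9. Dose also shifts the lag, and untreated cells also lose turbidity. Use equal enzyme concentrations and correct against enzyme-free wells before fitting.

10. Finally, OD does not measure survival. Count viable cells against time-matched controls at about one and three hours to learn whether killing was merely postponed.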